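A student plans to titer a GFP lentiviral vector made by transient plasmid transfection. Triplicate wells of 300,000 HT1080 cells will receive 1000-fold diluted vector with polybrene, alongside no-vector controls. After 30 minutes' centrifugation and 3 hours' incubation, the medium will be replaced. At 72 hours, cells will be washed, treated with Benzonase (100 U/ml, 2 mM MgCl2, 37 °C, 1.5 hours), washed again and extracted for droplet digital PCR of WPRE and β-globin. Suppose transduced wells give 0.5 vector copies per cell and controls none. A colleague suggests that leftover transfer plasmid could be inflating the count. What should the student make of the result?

Let's follow the plasmid, since it carries WPRE and the no-vector wells cannot test for it. Polybrene and centrifugation help virus reach cells, but polybrene can also help DNA stick and enter, and Benzonase cannot reach internalised DNA.

How much would we need? After three days we might have roughly two million cells, so 0.5 copies per cell means about a million copies. Suppose, generously, that the stock contains 10¹⁰–10¹¹ plasmid copies per ml. A millilitre of the dilution then delivers 10⁷–10⁸. Roughly 1–10% would have to survive the medium change, three days of serum and cellular nucleases, two washes and digestion. Benzonase has its magnesium, a suitable temperature and ample time, and passive uptake without shock treatment is inefficient. A trace may persist, but that much is unlikely.

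Could the digestion distort our denominator instead? It cannot enter intact cells, and in dead ones it removes vector and β-globin sequences together, leaving the ratio essentially unchanged.

We should also allow for unintegrated vector DNA, which this assay counts. Rapid HT1080 division dilutes it, although some remains at 72 hours and can modestly raise the estimate of stable integration.

The student should accept about 0.5 copies per cell as predominantly real transduction, with plasmid an unlikely explanation. With 300,000 cells at transduction, that corresponds to about 1.5 × 10⁸ units per ml if the inoculum was 1 ml. A reverse-transcriptase inhibitor well would answer the colleague directly, but the result is usable as it stands.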